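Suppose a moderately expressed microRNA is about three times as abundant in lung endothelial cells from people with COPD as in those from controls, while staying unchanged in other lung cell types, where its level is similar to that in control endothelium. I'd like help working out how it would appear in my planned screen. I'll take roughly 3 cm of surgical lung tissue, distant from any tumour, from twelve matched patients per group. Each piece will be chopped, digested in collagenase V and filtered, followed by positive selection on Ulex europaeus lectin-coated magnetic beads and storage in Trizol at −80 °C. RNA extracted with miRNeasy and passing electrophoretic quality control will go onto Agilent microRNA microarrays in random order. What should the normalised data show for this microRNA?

I'll start with the mixing arithmetic. Since the other cells match control endothelium, the measured fold change should be one plus twice the fraction of RNA that is endothelial. At 80% I get 2.6-fold, at 50% twofold, and at a rough bulk-lung value of 25% only 1.5-fold.

Could the beads be so unselective that I'm effectively profiling bulk lung? Ulex lectin binds fucosylated H-type sugars, which are abundant on human endothelium but also occur on some epithelium and on red cells, especially group O. Mucus and DNA released by chopping can drag bystanders along too. I therefore expect some contamination, but to lose all enrichment, other cells would have to be retained as readily as endothelium. Most leukocytes and fibroblasts bind poorly, and filtering and washing remove many clumps and bystanders, so that seems unlikely. Red cells would mainly add a few recognisable species, such as miR-451a.

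Next I wonder what the handling does to living cells. Crude collagenase contains proteases that clip surface proteins, but the lectin's sugar target sits on many proteins and lipids, so capture should survive. Warm digestion and lectin binding can also trigger stress responses. However, most mature microRNAs turn over across many hours or days, so a short isolation applied to both groups is unlikely to erase a threefold difference.

Finally, could extraction lose this microRNA selectively? Trizol at −80 °C preserves it, the beads can be pulled out of the lysate, and miRNeasy retains small RNAs. Recovery bias would have to differ about twofold or more between groups to hide the change, and I see no reason for that.

I expect the normalised data to show this microRNA higher in COPD, by roughly two- to threefold, or about 1 to 1.6 log2 units, most likely somewhat short of the full threefold because of contaminating cells. Moderate expression should put it within the array's working range, and normalisation won't remove a change in one microRNA.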